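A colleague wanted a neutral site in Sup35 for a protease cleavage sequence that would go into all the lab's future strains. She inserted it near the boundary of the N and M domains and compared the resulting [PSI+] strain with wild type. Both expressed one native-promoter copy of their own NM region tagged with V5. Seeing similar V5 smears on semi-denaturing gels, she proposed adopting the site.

Clearing a site through tagged NM is routine, but the fragment can conceal a change in aggregate size, even as one native-promoter copy bearing the same insertion. Every future strain could then carry an unnoticed defect.

She should first compare the two alleles without NM-V5, with Sup35 levels matched, and judge the site from that result. Any tag she still needs belongs on full-length protein shown, in adjacent lanes, to reproduce the untagged outcome. Masking has been demonstrated for only one deletion, so her site may yet prove suitable.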